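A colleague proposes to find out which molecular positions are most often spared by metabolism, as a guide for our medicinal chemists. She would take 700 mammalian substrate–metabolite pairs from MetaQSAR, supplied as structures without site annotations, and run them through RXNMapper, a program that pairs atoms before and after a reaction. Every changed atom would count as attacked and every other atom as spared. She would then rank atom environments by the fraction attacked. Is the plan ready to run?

The labelling needs to change first, because each misplaced label makes a stable position look vulnerable and can hide a vulnerable one. On MetaQSAR, RXNMapper's changed atoms match experts' sites exactly in only about half of reactions. Maximum common substructure (MCS) alignment, which overlays the largest shared part of two molecules, reaches two thirds, as does the program LocalMapper. MCS followed by chemical rules, known as AutoSOM, exceeds 90% there. The rules supply most of the gain, so she should use them.

1. Set aside records combining several reactions, which AutoSOM cannot flag.
2. Standardise charges and tautomers, align each pair, and test whether the metabolite simply gains or loses non-hydrogen atoms.
3. For gains, first detect glutathione conjugation and label the atom receiving sulfur. Otherwise, label atoms acquiring a neighbour.
4. For losses, label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. For ester hydrolysis, label the carbonyl carbon.
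5. Treat the remainder as complex. Where skeletons match, label changes in hydrogen count or charge. Elsewhere, loosen the MCS and label changed environments.
6. Add symmetry-equivalent atoms, which would otherwise be counted as spared.

She should concentrate her review on complex reactions, since about a fifth of those miss in MetaQSAR.

"Can we count on that working for my 700?" she asks.

Not for every reaction. Her pairs come from the database on which the rules are known to work, but her particular mix of chemistry will affect the figure. She can estimate it by hand-checking 140 random reactions, which gives a five-point margin at 95% confidence if accuracy is near 90%. Exact, partial and neighbour-only matches should be counted separately, because accepting any overlap flatters RXNMapper. She should label with AutoSOM, correct the errors found in review, and then build the ranking.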